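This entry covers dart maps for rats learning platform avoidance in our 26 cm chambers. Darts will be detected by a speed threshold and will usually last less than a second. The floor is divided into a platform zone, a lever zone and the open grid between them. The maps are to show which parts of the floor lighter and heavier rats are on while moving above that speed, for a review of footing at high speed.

First consider what the labels will be used to claim. When brief darts are used to infer where rats come from or go, they need labelling both with and without 1 s of track on each side. In this task, that addition can leave a large group difference undetectable and expose others. These maps concern the floor under a rat while it is moving fast. The frames between onset and offset contain exactly that information, so the standard procedure applies.

1. Calibrate each camera in centimetres and draw the same zones in every chamber. This makes speeds and positions comparable across recordings.
2. Check the track for jumps caused by reflections or lost frames. A tracking error can look like a dart and put fast movement in the wrong place.
3. Apply one speed threshold to all rats, and record each dart's onset and offset. Both weight groups then share a definition of fast movement.
4. Keep only the positions from onset to offset. Surrounding frames would add places where a rat may have been walking, pressing the lever or sitting still.
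5. Label each dart as touching the platform, the lever zone, both or neither, and plot its positions on the floor plan. The labels summarise the data, while the plot shows detail within each zone.
6. Work out counts and zone shares for each rat before comparing the groups. This keeps one very active animal from dominating the comparison.
7. Caption the maps as locations of above-threshold movement, and give the threshold. Readers will then know precisely what was measured.

Submit the maps made from unextended darts for the footing review.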